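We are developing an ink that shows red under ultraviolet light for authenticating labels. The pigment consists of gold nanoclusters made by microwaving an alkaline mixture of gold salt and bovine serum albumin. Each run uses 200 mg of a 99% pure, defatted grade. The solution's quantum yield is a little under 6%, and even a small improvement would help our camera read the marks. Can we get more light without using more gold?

Stir 4.6 mg of palmitic acid, dissolved in ethanol, into each freshly finished run. This supplies six molecules per albumin and should make the solution about one-quarter more efficient. Your grade sounds ideal, but defatting removes bound fatty acids that favor emission. If you would rather skip the addition, switch to equally pure albumin that was never defatted, and expect a smaller improvement. Whether the benefit survives drying is unknown, so print treated ink beside an ethanol-only control of the same age before changing production.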